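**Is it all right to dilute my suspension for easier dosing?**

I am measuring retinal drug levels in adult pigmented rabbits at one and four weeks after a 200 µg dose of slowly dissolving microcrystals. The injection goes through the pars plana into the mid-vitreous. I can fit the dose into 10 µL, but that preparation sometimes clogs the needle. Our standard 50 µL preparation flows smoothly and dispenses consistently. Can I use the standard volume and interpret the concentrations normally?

Yes, use 50 µL.

There is reason to worry about dilution when slowly dissolving particles are placed under the conjunctiva. A large bleb there can deliver several times less drug to the retina than a compact deposit of the same dose. The evidence is limited, but the proposed explanation is that spreading exposes more of the depot to conjunctival blood vessels and lymphatics, which remove drug before it crosses the sclera.

Your needle ends in the vitreous. The crystals are already inside the eye, so the extra saline does not spread them beneath the conjunctiva. Choose the volume on the usual grounds of dose accuracy and tolerability.

1. Prepare a sterile suspension in a vehicle suitable for intravitreal use. Drug concentration is dose divided by volume, so 200 µg in 50 µL requires 4 mg/mL. If the particles contain excipients, divide that figure by their drug fraction to get the solids concentration.

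2. Resuspend before loading each syringe. Assay a few test shots through the actual needle, using the delay you expect during dosing.

3. Inject slowly under your approved anesthetic and aseptic procedure, avoiding the large rabbit lens. Keep placement consistent and note any leakage.

4. Check eye pressure and optic nerve head perfusion afterward, and monitor for inflammation. This is a routine volume in adult rabbits, although a brief pressure rise can occur.

5. At collection, remove the vitreous carefully so that adhering crystals do not inflate the retinal result. Keep the retina separate from the choroid and pigment epithelium.

6. Measure the drug and any active metabolites with a validated assay, and report concentration per gram of tissue at each time, along with the variation between animals.

You can read those values as the exposure produced by your intravitreal dose. Struggling with the 10 µL preparation would only make that dose less certain.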